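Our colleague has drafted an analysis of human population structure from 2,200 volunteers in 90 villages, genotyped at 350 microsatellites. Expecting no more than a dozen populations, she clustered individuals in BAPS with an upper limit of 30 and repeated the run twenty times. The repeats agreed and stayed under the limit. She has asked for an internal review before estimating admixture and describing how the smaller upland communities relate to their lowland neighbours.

The draft does not yet establish the number of populations. The upper limit also controls how finely BAPS splits the sample at the outset. Thirty starting clusters average over seventy people each, enough to hide a small community whose allele frequencies differ only slightly. Later moves may never separate it, and repeats that share this handicap can agree on an inferior partition.

The essential addition is a reference score. She should cluster the villages as groups, about ten times with a limit of 30, and retain the best log marginal likelihood (logML). This smaller search yields a perfectly valid partition of the volunteers. Because logML is computed exactly, it compares directly with her existing scores, provided that the people, markers and likelihood model are unchanged. Under a uniform prior, exp(logML_A − logML_B) gives the posterior odds of A against B. If the village solution scores higher, all twenty repeats missed the optimum.

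Next she should rerun the individuals, with replicates, at widely spaced limits such as 100, 300, 500 and 800. The jobs can be divided among computers. These values are not well established, so her stopping rule should be that logML is at least as high as the reference and has ceased to climb. A flat score below the reference means the search is still stuck. Where the software permits, she should also initialize an individual run with the village solution, which may succeed at a much lower limit.

Admixture should wait until she has selected the best-scoring partition and compared memberships from the two routes. The manuscript should list every limit tried, along with the village and individual scores.

Extensive migration between villages would weaken the reference, leaving the rising limits as her main check. Even a score above it may not be the global best, and any new upland cluster needs a kinship check before it is called a population.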